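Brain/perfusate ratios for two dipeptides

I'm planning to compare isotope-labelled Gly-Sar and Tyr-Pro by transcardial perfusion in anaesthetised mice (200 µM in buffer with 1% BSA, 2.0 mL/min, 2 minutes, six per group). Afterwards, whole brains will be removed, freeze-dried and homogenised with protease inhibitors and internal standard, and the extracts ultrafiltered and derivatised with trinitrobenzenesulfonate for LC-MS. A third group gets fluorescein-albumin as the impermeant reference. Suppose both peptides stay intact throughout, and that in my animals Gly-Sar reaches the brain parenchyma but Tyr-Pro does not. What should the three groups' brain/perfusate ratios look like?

Let's start with what goes into the homogeniser. We have no washout step, so each brain contains both tissue and the perfusate left in its vessels. Anything we infuse will therefore register, whether or not it crosses. Fluorescein-albumin measures that vascular space, roughly 10 to 20 µL per gram of wet brain, or somewhat less if the vessels drain during dissection. We need to read its fluorescence before ultrafiltration, which would remove it, and put all three groups on the same weight basis, since freeze-drying changes the denominator about fivefold.

Now, could Tyr-Pro stick to capillary walls and look as though it had entered? A whole-brain homogenate cannot distinguish bound peptide from transported peptide, so let's size that up. An extra 10 µL/g at 200 µM would require 2 nmol bound per gram of brain. The endothelium occupies only roughly 1 µL/g, so it would have to concentrate the peptide about tenfold over the perfusate within two minutes. That can happen with lipophilic or strongly cationic compounds, but Tyr-Pro is small, water-soluble and close to neutral overall. We would expect its binding to add little. A small solute can also reach slightly more space than albumin, including the few regions without a barrier, but that should give only a modest offset.

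So we should see Gly-Sar highest, with Tyr-Pro and fluorescein-albumin close together at a low, nonzero baseline of roughly 0.01 to 0.02 mL/g wet weight. Tyr-Pro will be detectable and may sit marginally above albumin. Gly-Sar will exceed that baseline by approximately its influx clearance multiplied by two minutes. For illustration, a clearance of 5 µL/g per minute would add 10 µL/g. It is this excess over the vascular reference that we read as uptake.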